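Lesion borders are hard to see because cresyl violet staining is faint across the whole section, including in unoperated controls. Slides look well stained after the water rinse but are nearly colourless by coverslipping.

The dye is almost certainly washing out during dehydration, since it survives the water rinse. The usual culprits are 70% and 95% ethanol, especially if acidified.

Skip any acid differentiator, give just a few dips in each, then use two 30 to 60 second changes of fresh absolute ethanol before xylene. Check a spare slide after each bath to see where the colour goes. If it fades in the absolute, suspect water contamination.

If it still strips easily, use fresh, filtered 0.1% cresyl violet acetate at pH 3.5 to 4 for 10 minutes at 37°C. Failing that, air-dry thoroughly after the water rinse and go straight into xylene.

Your faint slides can be rescued by soaking off the coverslips in xylene, rehydrating and restaining.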